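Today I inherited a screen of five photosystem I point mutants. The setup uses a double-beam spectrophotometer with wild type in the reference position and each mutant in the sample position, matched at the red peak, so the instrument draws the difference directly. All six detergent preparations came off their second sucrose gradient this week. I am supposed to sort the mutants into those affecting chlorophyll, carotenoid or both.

Subtracting optically still compares everything in the two cuvettes. Loose carotenoid can follow the complexes through two gradients, and nothing guarantees equal amounts. If my reference has extra, all five mutants will seem short of carotenoid at 350–520 nm. A single spare carotene per monomer is worth around 2% of the red maximum, enough to compete with a one-chlorophyll change. Desalting probably won't remove it, and HPLC won't tell me where it was sitting.

What I most need is each difference before and after one more gentle gradient. First I'll measure an aliquot of every preparation against its own matched blank, at about 0.8 absorbance at 680 nm, since I need individual spectra for scaling.

Then I'll mix the rest one to one with sucrose-free buffer containing 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside. All six, including the reference, go onto new 10–30% sucrose gradients in that buffer for 12 hours at 240,000 × g in swinging buckets. I won't raise the detergent, as that risks stripping integral pigments. I'll pull the same oligomeric band from each tube and measure it identically.

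After baseline correction, I'll compute N × A(λ)/Q, using chlorophylls per monomer for N and the 550–750 nm integral for Q. N stays equal for simple shifts. Each mutant gets one plot showing its difference from wild type at both stages.

If the carotenoid signal goes and the red signal holds, I'll call it carryover. If it only drops, I'll run another gradient, since there is little evidence on how many are enough. If the red signal moves too, I'll suspect damage or free chlorophyll. Unchanged features larger than the scatter among independent wild-type preparations earn a provisional category, with carotenoid calls checked by pigment analysis after repurification. I'll report both stages in case I have washed away a real difference in weak binding.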